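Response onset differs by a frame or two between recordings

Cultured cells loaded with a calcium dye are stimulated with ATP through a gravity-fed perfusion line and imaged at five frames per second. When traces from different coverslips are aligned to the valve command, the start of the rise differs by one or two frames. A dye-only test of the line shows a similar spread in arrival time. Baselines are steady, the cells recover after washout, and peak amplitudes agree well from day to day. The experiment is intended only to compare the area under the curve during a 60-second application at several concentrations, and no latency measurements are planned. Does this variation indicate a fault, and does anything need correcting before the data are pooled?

No, this is normal for gravity perfusion, and nothing needs correcting before pooling. One or two frames is 0.2 to 0.4 seconds, and your dye test shows that delivery accounts for it. That is under 1% of a 60-second application, so the effect on the area will be negligible.

Keep aligning to the valve command and integrate the baseline-subtracted signal over the same 60-second window throughout, offset by the average dye arrival time if you wish. Avoid aligning to each response's onset, which is hard to define at low ATP concentrations.

When pooling, average the cells within each coverslip and keep track of the culture day, since cells sharing a coverslip are not independent replicates. Consistent reservoir heights and fill levels will keep delivery this reproducible.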